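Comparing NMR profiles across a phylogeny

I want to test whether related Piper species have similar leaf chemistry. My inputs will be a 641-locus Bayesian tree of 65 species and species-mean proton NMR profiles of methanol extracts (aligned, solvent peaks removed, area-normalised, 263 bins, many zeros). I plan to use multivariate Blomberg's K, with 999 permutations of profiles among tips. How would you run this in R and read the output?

My first thought is whether all those zeros could manufacture similarity. Multivariate K works on Euclidean variation, so a bin that is zero in two species adds nothing to their distance. Permuting whole profiles also preserves the sparsity in every null dataset. Zeros would produce significance only if they tracked the tree, which is real chemical signal unless clades were processed differently.

I also expect large peaks to dominate unscaled profiles. That determines which chemistry is emphasised without invalidating the test, and a square-root version would show how much it matters.

So I'd run it as planned. I'd load ape and geomorph, read the rooted tree with branch lengths using read.nexus or read.tree, and make X a numeric 65 by 263 matrix with species as row names. Then I'd run `X <- X[tree$tip.label, ]` and `fit <- physignal(A = X, phy = tree, iter = 999)`, followed by `summary(fit)` and `plot(fit)`.

I'd report K, the effect size Z and P, whose minimum is 0.001. A small P means relatives are more alike than chance predicts. K near 1 matches Brownian expectation, while K above 1 indicates stronger resemblance. A significant K below 1 means real signal that is weaker than Brownian or concentrated in a few spectral dimensions.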